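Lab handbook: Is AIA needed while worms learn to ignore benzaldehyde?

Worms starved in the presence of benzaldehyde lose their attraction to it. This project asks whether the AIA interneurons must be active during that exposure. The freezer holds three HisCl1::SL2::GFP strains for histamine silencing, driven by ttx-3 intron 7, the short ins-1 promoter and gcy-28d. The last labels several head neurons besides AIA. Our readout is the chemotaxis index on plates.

Most people would thaw only the cleanest AIA strain. It can learn normally even if AIA contributes, probably because other neurons compensate.

1. Keep gcy-28d alongside both restricted strains. Score how often each neuron is labeled, because patterns vary between transgenes.
2. Condition food-deprived worms for 90 minutes with or without odor, crossed with or without 10 mM histamine. Wash three times and assay without histamine, so silencing covers only training.
3. Test the odor-by-histamine interaction by two-way ANOVA. Require normal learning without histamine and normal attraction after histamine alone, to exclude side effects.
4. If gcy-28d blocks learning, knock down its HisCl1 in AIA. Inject sense and antisense HisCl1 plasmids at equal concentrations, both using the long ins-1 promoter. This is the decisive step, because restored learning on histamine implicates the spared cell.
5. Target GFP likewise and see which cells go dark, because double-stranded RNA can spread. ASI may also be affected.

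Rescue despite normal learning in restricted strains suggests redundancy, although those drivers might simply silence less well. The evidence comes from butanone, so benzaldehyde may differ.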